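After a week in a dish without serum, insulin-producing cells from adult rats are nearly all alive. Yet a steroid that would have prompted them to divide on the first day may now do nothing, for reasons unknown. A late start makes a working compound look useless. The wider point is that a dose meets cells already changed by whatever came before.

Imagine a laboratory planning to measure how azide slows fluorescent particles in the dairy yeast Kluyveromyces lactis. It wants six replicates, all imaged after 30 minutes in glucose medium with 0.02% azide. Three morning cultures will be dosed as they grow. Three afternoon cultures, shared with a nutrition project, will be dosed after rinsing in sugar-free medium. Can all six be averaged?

One label here covers two preparations. Whenever cells can carry a preparation's effects forward, supposed repeats may be different experiments. The rinse occupies the place of that week in the dish, although it lasts only minutes and nothing suggests a shared mechanism. Nor is the answer simply to dose sooner, since either route may be useful.

Baker's yeast gives grounds for concern. There, azide added straight to a culture slows RNA-carrying particles by about 60%, twice the slowing seen after a sugar-free wash, probably because the cell interior turns more acidic. If the dairy yeast follows suit, the average will describe neither treatment, and the gap could be blamed on time of day.

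The delivery route must count as an experimental variable. Before scheduling replicates, divide one culture, try both routes together against untreated and rinsed-then-refed cells, and measure internal pH alongside movement. Then use one route for all six, or replicate and report each separately.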